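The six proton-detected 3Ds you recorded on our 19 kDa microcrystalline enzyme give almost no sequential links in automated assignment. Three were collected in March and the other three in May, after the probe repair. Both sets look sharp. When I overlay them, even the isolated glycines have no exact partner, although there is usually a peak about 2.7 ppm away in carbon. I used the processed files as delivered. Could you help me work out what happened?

Most likely, we delivered the two sets with different carbon referencing. The DSS and default TMS scales differ by about 2.7 ppm, so a correction was probably omitted from one session. That should be fixable without new measurements.

1. Compare five to ten isolated peaks across the sets, including CA, CB and CO where shared. A constant offset supports a referencing error, and the set with higher values is probably on DSS. Glycine CA should average about 45 ppm.
2. Compare the carbon reference frequencies (SF and SR in TopSpin) and any carrier values in the conversion scripts. A wrongly entered carrier also gives a constant offset, whereas an error that grows across the spectrum suggests a wrong spectral width.
3. Reference all six consistently. Multiply the proton frequency of DSS by 0.251449530 for the carbon zero and by 0.101329118 for nitrogen. Without internal DSS, add the measured offset to the lower set for now.
4. Overlay the amide projections and remove any small proton or nitrogen offsets. If differences vary by residue, the repair may have changed the sample temperature.
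5. Correct the peak lists too, then rerun the assignment with tolerances near 0.05 ppm for proton and 0.3 ppm for carbon and nitrogen.

If the glycines still disagree, send us the dataset names so we can reprocess all six from the raw data.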